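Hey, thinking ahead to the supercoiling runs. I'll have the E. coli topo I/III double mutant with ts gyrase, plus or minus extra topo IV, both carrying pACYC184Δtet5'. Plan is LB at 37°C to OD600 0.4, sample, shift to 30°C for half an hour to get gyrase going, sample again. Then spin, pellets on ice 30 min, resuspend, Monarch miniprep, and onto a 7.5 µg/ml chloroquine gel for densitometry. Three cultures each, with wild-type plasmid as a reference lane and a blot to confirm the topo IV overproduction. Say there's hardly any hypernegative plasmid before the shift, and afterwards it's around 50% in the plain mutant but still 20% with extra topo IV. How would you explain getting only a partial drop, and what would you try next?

The cold wait deserves attention because cooling is also what reactivates this gyrase. However, enzyme turnover and transcription are very slow on ice, and the pre-shift samples undergo the same handling while yielding almost no hypernegative plasmid. Topo IV could conceivably relax DNA in the pellet, but removing over half the hypernegative population near 0°C is unlikely. Prompt chilling and a cold spin should suffice.

The miniprep alkali also does more than lyse cells, since prolonged exposure can produce fast-running, irreversibly denatured plasmid. That should appear in the pre-shift and wild-type lanes too. The remaining buffers and silica do not change the linking number of closed circles.

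Chloroquine, besides resolving topoisomers, makes relaxed plasmid positively supercoiled, so it can run near hypernegative DNA. Yet the pre-shift samples, with the least gyrase activity, should show that overlap most strongly, and they have hardly any such signal.

The partial drop is therefore best read as real competition between supercoiling and relaxation. Reactivated gyrase removes positive supercoils ahead of RNA polymerase, leaving negative ones that favour R-loops and further supercoiling. Topo IV relaxes negative supercoils relatively slowly and does not remove RNA from hybrids, so extra enzyme can reduce the fraction from 50% to 20% without replacing topo I. The most informative next experiment is RNase HI overproduction, with and without extra topo IV. Loss of the remaining 20% would implicate R-loops. Rifampicin before the shift would test transcription dependence, and a topo IV titration would show whether its dose is limiting.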